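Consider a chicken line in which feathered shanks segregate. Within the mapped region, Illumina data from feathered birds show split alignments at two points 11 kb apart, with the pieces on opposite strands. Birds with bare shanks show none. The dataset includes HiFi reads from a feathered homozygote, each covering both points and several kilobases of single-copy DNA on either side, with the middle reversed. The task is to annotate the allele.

A hasty annotation can put a breakpoint in intact DNA. This happens when carriers possess sequence absent from the reference, and its short reads collect on a similar repeat elsewhere. In these birds, however, individual HiFi molecules cross the entire event between single-copy flanks, so its position is already established and further sequencing across the sites is unnecessary.

Proceed in the ordinary way. Pair the two clusters, read the junction coordinates from the split alignments, and annotate an 11 kb inversion. Whether it causes shank feathering remains a question for functional work.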